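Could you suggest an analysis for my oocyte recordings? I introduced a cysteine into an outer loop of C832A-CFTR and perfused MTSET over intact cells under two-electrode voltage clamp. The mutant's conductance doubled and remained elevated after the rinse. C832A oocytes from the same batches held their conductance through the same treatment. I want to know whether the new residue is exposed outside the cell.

Divide each oocyte's leak-corrected conductance after rinsing by its starting value, compare the groups, and read the doubling as evidence of exposure.

C832A can mislead when reagents reach its cytoplasmic face. There, 50 µM MTSES causes deep, irreversible inhibition, and MTSET alone gives a two- to threefold gain regardless of PKA, against roughly ten- to twentyfold for responsive regulatory sites before phosphorylation. Experience varies among laboratories, so check that if you ever excise patches.

You applied reagent externally and your parent stayed flat, so the straightforward interpretation stands.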